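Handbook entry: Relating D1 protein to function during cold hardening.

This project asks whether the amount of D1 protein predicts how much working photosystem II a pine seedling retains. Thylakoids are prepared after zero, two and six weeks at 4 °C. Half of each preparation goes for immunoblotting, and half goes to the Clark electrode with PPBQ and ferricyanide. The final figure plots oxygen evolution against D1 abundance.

1. Purge the assay buffer to zero oxygen with nitrogen. In air, light-driven uptake persists despite the acceptors and grows with hardening, making the remaining D1 look less functional than it is.
2. Add thylakoids in darkness and continue purging back to zero, because the sample brings oxygen with it.
3. Stop the gas, seal without bubbles and illuminate promptly, before air seeps in.
4. Plot the early linear net rate per unit chlorophyll against D1, since evolved oxygen can later restart uptake. Handle all time points alike to keep them comparable.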